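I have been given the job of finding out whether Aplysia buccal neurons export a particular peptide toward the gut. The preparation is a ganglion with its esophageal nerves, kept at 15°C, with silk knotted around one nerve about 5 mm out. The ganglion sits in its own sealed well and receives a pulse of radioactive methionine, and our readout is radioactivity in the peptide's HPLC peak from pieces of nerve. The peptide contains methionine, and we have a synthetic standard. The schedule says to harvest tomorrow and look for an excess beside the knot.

Is tomorrow too soon? It would be if I were using antibody staining to locate the cell bodies. Axons on both sides of a fresh tie are already full of peptide, and new arrivals may make no visible difference. In that experiment I would leave the tie in a living animal for three days and look for fading in the disconnected segment, which probably depends on degeneration.

But I am counting label, and the nerve starts with none. Its old peptide is invisible to the counter, so nothing has to disappear before I can see a signal. Synthesis, packaging and fast transport set the wait, and a day is reasonable over this distance. I will keep the schedule.

1. I will check that the knot is tight and the barrier around the well does not leak, leaving the opposite nerve untied.
2. I will label the ganglion, sampling the outer bath for escaped radioactivity, and then chase with unlabeled methionine.
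3. At about 24 hours, I will rinse the preparation and cut both nerves into equal lengths, recording each piece's position.
4. I will extract the pieces and the ganglion separately, add the standard, and run each extract on the HPLC.
5. I will count the fractions that elute with the standard and subtract background. The ganglion extract will tell me whether the peptide was labeled at all.
6. I will plot counts against distance for both nerves and repeat with further preparations.

A peak just on the ganglion side of the knot, with little beyond it and no matching peak in the untied nerve, will mean that peptide made in the ganglion travels outward. That will not tell me whether gut neurons also send fibers inward, but I was only asked about export.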